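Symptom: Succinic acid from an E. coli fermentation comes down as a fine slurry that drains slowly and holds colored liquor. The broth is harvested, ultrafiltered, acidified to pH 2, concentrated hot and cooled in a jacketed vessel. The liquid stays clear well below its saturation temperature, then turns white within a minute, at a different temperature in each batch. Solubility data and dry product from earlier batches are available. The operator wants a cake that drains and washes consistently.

Most people would first try seeding and slower cooling, and that is the right fix here.

Seeding deserves caution when a poorly soluble product, such as feruloyltyramine, precipitates in a live culture and must be caught on a coarse filter that passes the cells. There, limited evidence suggests that seeds can worsen filtration even as they lower supersaturation. This broth, however, is ultrafiltered before any solid forms. The vessel holds a cell-free solution whose supersaturation is set by cooling, and the sudden whitening indicates an ordinary burst of nucleation.

1. Measure the succinic acid concentration and find the saturation temperature, preferably from solubility in the actual liquor, because salts can shift it.
2. Hold the batch about 10 °C above that temperature until all the solid dissolves, so that stray fines do not survive.
3. Cool to about 3 °C below saturation, where added crystals will persist but spontaneous nucleation is slow.
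4. Add sieved succinic acid crystals at about 1% of the expected crop mass, slurried in a little saturated liquor to disperse them.
5. Hold for 30–60 minutes, stirring just enough to suspend the solid. If the seeds dissolve, recheck the concentration and seed again at a lower temperature.
6. Cool at about 5–10 °C per hour, going slowest at first, when there is little crystal surface to take up solute. If the batch suddenly whitens, warm it enough to dissolve the fines and resume more slowly.
7. Hold at the final temperature for an hour, vacuum-filter, wash with a little ice-cold water and dry to constant mass.
8. Record filtration time, recovery and purity, and inspect the crystals under a microscope. Adjust the seed dose and cooling rate from those observations.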